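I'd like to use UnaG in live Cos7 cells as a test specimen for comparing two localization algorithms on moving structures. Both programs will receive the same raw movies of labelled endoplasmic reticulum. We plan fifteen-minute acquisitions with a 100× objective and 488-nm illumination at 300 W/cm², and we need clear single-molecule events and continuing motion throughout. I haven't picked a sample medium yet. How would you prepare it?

Cell-to-cell variation often spoils comparisons, but both programs will see identical movies. Think instead about asking a living specimen to endure long, intense excitation. If an oxidant is freely available, light-driven reactions can extinguish labels early and probably injure the cell, so a seemingly gentle medium may preserve neither signal nor activity.

With normal aerated medium, UnaG's bilirubin would oxidize quickly and the reticulum would eventually freeze. You would end up ranking the programs on faint spots in a stationary network, which might favour the wrong one for moving structures.

Combine bilirubin with an enzymatic oxygen scavenger. Blinking survives this for the length of your movie, and molecules stay lit roughly five times longer, giving more photons. The cells benefit too, typically surviving beyond three hours, though each additive's share in that protection is uncertain. Buffer phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and include 2% glucose. When the microscope is ready, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. Use plenty of medium, lower the bilirubin if spots are too crowded, and confirm that tubules still move in the final minute.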